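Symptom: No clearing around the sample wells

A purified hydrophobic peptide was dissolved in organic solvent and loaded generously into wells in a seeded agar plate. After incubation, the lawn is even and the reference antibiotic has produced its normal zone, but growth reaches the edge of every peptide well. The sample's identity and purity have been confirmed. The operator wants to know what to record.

Try less peptide before recording it as inactive. Such compounds can inhibit at a low dose yet leave no zone at ten times more, although a solubility limit alone would predict a plateau.

Dilute the same stock to cover about 0.05 to 100 µg per well at constant volume, and run it beside the original loading and a solvent control. If clearing appears, use twofold steps to find where it starts, peaks and stops, and report all three doses. How often this happens is unknown, so check each peptide and organism separately.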